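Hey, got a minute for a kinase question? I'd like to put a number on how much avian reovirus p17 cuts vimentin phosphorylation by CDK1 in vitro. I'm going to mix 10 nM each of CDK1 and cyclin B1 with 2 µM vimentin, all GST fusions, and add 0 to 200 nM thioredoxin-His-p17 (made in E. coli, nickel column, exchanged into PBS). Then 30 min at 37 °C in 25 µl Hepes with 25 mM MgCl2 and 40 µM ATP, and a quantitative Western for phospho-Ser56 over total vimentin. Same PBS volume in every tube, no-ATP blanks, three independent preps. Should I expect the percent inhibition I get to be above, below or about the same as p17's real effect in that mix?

If the final number proved wrong despite clean blanks and three agreeing preps, the cause would have to be something those checks share or cannot see. One candidate is the added protein or its thioredoxin-His tag, which matched PBS does not control for. However, 200 nM fusion is only about 7 µg/ml, against roughly 160 µg/ml GST-vimentin. That is far too little for crowding, and thioredoxin has no expected affinity for CDK1 or vimentin. Substantial inhibition would require fairly tight binding, which is unlikely. A tag-only tube would confirm this.

A second candidate is an E. coli ATPase carried through every nickel purification. It would need to consume a sizeable share of the 40 µM ATP. Even 20 nM of a contaminating chaperone, turning over roughly one to ten times a minute, would use only 0.6 to 6 µM in 30 minutes, barely changing the kinase rate.

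The third is a plateau in the uninhibited reaction, which would make the endpoint understate the reduction in rate. Filling Ser56 requires 200 turnovers per kinase, or about seven a minute. Highly active enzyme could manage that, but separately mixed subunits are usually only partly active, and 2 µM substrate is probably below saturation. A 10 minute point would check linearity.

The measured percent inhibition should therefore be about the same as p17's real effect in that mix, within the precision of the Western. The number applies to these concentrations and this 30 minute incubation.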